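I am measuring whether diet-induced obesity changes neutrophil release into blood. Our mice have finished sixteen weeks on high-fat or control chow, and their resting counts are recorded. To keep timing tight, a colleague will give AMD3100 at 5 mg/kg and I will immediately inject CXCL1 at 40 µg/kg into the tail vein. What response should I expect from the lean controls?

With that timing, even your lean controls could die shortly after injection. Start a timer when AMD3100 goes in, and hold the CXCL1 for 20 minutes. On this previously tolerated schedule, expect neutrophils to climb some 10- to 14-fold. The agents roughly add, reaching up to about twice the effect of either.

Few data underlie the warning, and other groups' results are mixed. Check the delayed dosing in a few mice from each diet first. Decide humane endpoints beforehand, keep watching after the second injection, and stop for distress.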